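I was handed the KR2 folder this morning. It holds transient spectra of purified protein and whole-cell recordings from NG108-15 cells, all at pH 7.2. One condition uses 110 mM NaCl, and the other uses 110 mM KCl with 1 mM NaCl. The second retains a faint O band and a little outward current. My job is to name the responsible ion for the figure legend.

I could blame the remaining sodium, but the swap also introduced a possible substrate. KR2 pumps potassium weakly, and 1 mM sodium alone should barely produce O at neutral pH.

What I need most is a third condition containing 1 mM sodium plus 110 mM N-methyl-D-glucamine (NMG), which is not transported, at matching pH and ionic strength. I will calculate O(potassium buffer) − O(NMG buffer) and assign any excess to potassium. For currents, these solutions belong in the pipette, because the pump draws from inside.

I will fit each light-off decay with two exponentials and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, adding substrate should increase stationary current and shorten τ.

I cannot infer protons from the shrunken band, since O amplitude can shift independently of transport. That question requires currents at intracellular pH 6 to 9 in low sodium, alongside a known proton pump.

Other groups' findings are mixed, so I will titrate potassium at constant sodium before writing the legend.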